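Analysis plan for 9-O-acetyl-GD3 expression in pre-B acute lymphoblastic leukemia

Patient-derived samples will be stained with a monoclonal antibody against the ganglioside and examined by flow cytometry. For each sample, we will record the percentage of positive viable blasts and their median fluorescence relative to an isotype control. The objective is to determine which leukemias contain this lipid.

Antibody reactivity and ganglioside presence will be separate endpoints. Antibodies of this specificity detect numerous proteins in blotted pre-B leukemia lysates, including a band around 100 kDa that contains nucleolin. Resemblance between O-acetylated sugars probably explains this binding, and proteins may account for some cellular fluorescence. An isotype correction would not remove that contribution.

Presence will be assessed in lipid extracts, initially by thin-layer immuno-overlay against a standard or by mass spectrometry. Alkaline treatment will be excluded because it removes O-acetyl groups.

Potential protein contributors will be assessed on replicate lysate strips exposed to active or inactive 9-O-acetylesterase before antibody probing. A 9-O-acetyl sialic acid probe will verify digestion, and an isotype control will run in parallel. Bands abolished only by active enzyme will be scored as O-acetylated proteins, and persistent or isotype-positive bands as other binding or background.

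Neither assay will be used to apportion fluorescence between lipid and protein. Samples with positive staining alone will be reported as antibody-reactive, and only those confirmed in a lipid extract will be counted as containing 9-O-acetyl-GD3.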